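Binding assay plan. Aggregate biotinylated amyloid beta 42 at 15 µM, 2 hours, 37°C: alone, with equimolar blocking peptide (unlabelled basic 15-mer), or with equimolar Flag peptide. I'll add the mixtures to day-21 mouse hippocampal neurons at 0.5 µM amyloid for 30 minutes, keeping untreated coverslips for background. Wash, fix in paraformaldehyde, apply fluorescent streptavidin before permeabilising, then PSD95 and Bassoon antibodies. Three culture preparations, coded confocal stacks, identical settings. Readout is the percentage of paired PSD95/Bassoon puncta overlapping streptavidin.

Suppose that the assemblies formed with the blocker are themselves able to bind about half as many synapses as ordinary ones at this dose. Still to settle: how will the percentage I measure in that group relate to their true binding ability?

Let's follow what reaches the coverslip. Diluting the mixture thirtyfold brings along 0.5 µM blocker, some of it free. Could that occupy amyloid binding sites and make competent assemblies look inactive? A basic peptide can stick to anionic cell surfaces, but to distort our result it would have to fill a substantial share of the relevant sites at no more than 0.5 µM, against multivalent assemblies. That calls for fairly tight, specific receptor binding, and nothing here suggests it. Adding blocker to the neurons just before ordinary assemblies would probe this, but we shouldn't expect much competition.

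Next we ask whether bound assemblies remain visible. The blocker might hide biotin or produce smaller, dimmer particles. However, it carries no competing label, each assembly has multiple biotins, and we score overlap rather than brightness. Dimming would have to push many puncta below threshold, which is possible at the margins but unlikely to dominate.

Finally, background could lift the percentage. Applying streptavidin before permeabilisation largely keeps it away from endogenous mitochondrial biotin, and our untreated coverslips measure what remains. Some chance overlap with nonsynaptic amyloid will persist, but requiring paired PSD95 and Bassoon puncta keeps the targets well defined, and it should be modest with punctate staining.

So we expect the measurement to track true binding ability reasonably well. After background subtraction, the blocker group should show about half the percentage seen with amyloid alone or Flag. If those gave 40%, for example, we would expect roughly 20%.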